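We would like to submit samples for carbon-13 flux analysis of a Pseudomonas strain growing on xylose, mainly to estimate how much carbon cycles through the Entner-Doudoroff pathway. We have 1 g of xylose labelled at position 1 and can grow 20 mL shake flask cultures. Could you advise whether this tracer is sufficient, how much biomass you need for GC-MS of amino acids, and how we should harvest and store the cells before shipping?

One gram is enough for triplicates, since each 20 mL flask at 5 g/L uses 100 mg. The labelling position is workable for the isomerase pathway, although you should simulate it first, as a 1,2-labelled tracer may resolve cycling better. The oxidative Weimberg route loses carbon 1 as CO2 and requires another tracer.

Aim for 1 to 2 mg dry biomass per sample, roughly 5 mL at OD600 1. Use minimal medium with xylose as the sole carbon source, inoculate at OD 0.01 or below to minimise unlabelled carryover, and include an unlabelled control.

Harvest in mid-exponential phase, centrifuge cold, wash twice with 0.9% NaCl, store at minus 80 °C and ship on dry ice. Please include OD readings and timed, filtered supernatants, because the fit needs growth, uptake and xylonate secretion rates.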